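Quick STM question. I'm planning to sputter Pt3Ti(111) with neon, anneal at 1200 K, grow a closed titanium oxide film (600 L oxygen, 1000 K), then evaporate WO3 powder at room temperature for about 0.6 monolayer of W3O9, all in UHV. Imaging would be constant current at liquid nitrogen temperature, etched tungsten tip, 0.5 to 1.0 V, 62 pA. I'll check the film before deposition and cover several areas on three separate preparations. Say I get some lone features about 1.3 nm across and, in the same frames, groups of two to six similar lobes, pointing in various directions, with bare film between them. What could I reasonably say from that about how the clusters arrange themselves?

My first thought is whether the groups could be one cluster imaged several times by a multiple tip, which is easy to get when an etched tip picks up oxide. But such a tip copies every object of similar height with the same offsets, so I would see one motif in one orientation across the frame. Lone features beside groups of differing size and direction don't fit that, and three preparations make it less plausible still.

Next I wonder whether a lobe is a whole cluster or part of one. The tungsten atoms in a W3O9 ring are only about 0.35 nm apart, while the whole molecule, with its oxygens and some tip broadening, could easily appear 1.3 nm wide. Lobes resembling the lone features are therefore best read as whole clusters, and the check before deposition guards against mistaking features of the film for them.

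Could the tip have swept them together? These settings give a gap resistance of roughly 8 to 16 GΩ, which is gentle, and the sample is cold. Dragging extensive enough to build the groups should leave streaks, changes between successive frames or alignment with the scan direction, so I think it unlikely.

I would say, then, that features consistent with W3O9 adsorb both singly and as small aggregates of two to six units, with no common orientation evident, leaving the film exposed between them. The arrangement is real and was most likely set during room-temperature deposition or cooling. I would describe it as local grouping without claiming chemical bonding or attraction, since at a nominal 0.6 monolayer many clusters would be neighbours by chance. To say why they group, I would compare their spacings and group sizes with random placement at the measured coverage, and their positions with the film's superstructure.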